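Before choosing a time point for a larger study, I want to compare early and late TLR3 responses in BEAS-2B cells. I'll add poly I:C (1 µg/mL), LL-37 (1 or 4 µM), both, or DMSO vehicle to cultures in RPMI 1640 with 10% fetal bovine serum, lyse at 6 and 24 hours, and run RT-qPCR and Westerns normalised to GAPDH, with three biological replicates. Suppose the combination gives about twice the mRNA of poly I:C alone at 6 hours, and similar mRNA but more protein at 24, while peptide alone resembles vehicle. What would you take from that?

LL-37 is a cationic, amphipathic peptide that binds double-stranded RNA and helps deliver it to endosomes, where TLR3 signals. The same chemistry lets it disrupt membranes, but substantial damage to mammalian cells generally takes roughly 10 µM or more, and serum proteins and lipoproteins bind the peptide and blunt that activity. At 1–4 µM in 10% serum, appreciable killing is unlikely. Peptide alone also resembles vehicle, giving no hint that injury is driving your readouts.

I would conclude that LL-37 enhances the early response to poly I:C while doing little by itself. By 24 hours the transcript levels have converged, because the response to poly I:C alone has caught up or both have subsided. Protein accumulates and lags behind mRNA, so the higher level at 24 hours fits the earlier transcript advantage without requiring a separate effect on translation.

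For the larger study, use 6 hours if mRNA is your main endpoint and 24 hours if it is protein. Measuring only mRNA at 24 hours would miss the enhancement.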